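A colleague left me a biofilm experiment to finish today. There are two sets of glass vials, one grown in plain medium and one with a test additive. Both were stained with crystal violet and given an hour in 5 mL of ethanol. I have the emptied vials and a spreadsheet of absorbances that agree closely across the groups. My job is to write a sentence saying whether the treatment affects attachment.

These numbers come from two events: the biofilm binds dye, and ethanol releases some fraction of it. Each reading reflects their product. A treated layer that binds more but surrenders a smaller fraction could therefore match the control every time. The spreadsheet cannot distinguish that from no effect.

I need to measure what stayed behind. After checking the glass against white paper, I will put 5 mL of 10% (v/v) acetic acid in every vial, stained-looking or not, and wet the whole ring for an hour. I will read that at 570 nm against acid. Lingering color means further rounds for both sets, until readings approach the blank.

I cannot simply add absorbances from different solvents. I need standards in each, plus uninoculated blanks with and without additive. Each mass is corrected absorbance times dilution factor times volume, divided by the appropriate slope.

I will report both fractions and a confidence interval for the difference in summed dye. My sentence can say "staining was unchanged" only if that interval excludes anything meaningful. Cell numbers would need a separate assay.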